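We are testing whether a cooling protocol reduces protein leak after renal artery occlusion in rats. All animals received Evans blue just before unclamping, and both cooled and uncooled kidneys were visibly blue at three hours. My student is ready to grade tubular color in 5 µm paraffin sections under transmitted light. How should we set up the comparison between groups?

Base the comparison on albumin immunohistochemistry. Leaked Evans blue can be invisible in thin paraffin sections even when the organ is deeply colored, so both groups could score near zero whatever cooling does.

Quench endogenous peroxidase, immunostain for albumin, and include a no-primary control on injured tissue. Compare, by zone, the percentage of tubules with luminal or diffuse cytoplasmic staining, excluding vessels and small reabsorption droplets. Use the color of the bisected kidney to judge gross leak. On unstained sections, read blue red cells as blood that arrived after unclamping.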